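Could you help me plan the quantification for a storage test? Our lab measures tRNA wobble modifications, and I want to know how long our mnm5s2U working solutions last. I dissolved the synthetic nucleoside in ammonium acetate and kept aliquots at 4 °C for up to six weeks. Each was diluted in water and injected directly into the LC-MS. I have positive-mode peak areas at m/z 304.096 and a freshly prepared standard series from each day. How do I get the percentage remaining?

The usual approach is to calibrate the free nucleoside alone, which can undercount when mnm5s2U has to be released from RNA. Digestion with Benzonase, venom phosphodiesterase I and alkaline phosphatase can leave some in a dinucleotide and some in an unidentified product 154 Da heavier, near m/z 458.1. Your material began as free nucleoside and was never cleaved from RNA, so ordinary calibration is right.

1. Fit peak area against concentration for each day's fresh standards, and check that the samples fall within the linear range.
2. Confirm that the sample peak matches the standard's retention time and that a solvent blank shows no carryover.
3. Calculate concentration as (area − intercept) / slope, then multiply by the dilution factor.
4. Calculate the percentage remaining as 100 × stored concentration / starting concentration.
5. Plot that percentage against storage time, and set the shelf life by the largest loss your assay can tolerate.

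You can read a decline beyond your measurement uncertainty as real loss from the solution.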